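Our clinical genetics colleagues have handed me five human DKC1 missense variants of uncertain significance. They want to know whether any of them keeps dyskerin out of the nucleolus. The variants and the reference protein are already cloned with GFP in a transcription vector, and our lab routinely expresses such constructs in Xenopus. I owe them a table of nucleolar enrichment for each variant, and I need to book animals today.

The usual first move would be to run all six through full-grown oocytes. But I would be asking new dyskerin to enter finished nucleoli, and even normal tagged dyskerin fails to build up detectably there. Its places are probably held by old protein that hardly ever leaves. Harmless variants could all look defective, and a bright Gar1 control would falsely reassure me, since Gar1 joins those nucleoli readily. Raising the dose is unlikely to create vacancies.

I'll book a fertilization, then. Dyskerin does reach embryonic nucleoli, presumably because dividing cells keep making new complexes.

I can't assume our human fusion behaves the same way, so the reference goes first, beside fibrillarin. I'll try 100, 250 and 500 pg at the one-cell stage, image the next day after gastrulation, and keep the lowest dose that reads clearly. My score will be nucleolar over nucleoplasmic signal, each corrected for background, in unwashed nuclei. Only when the reference sits convincingly above one will I inject the variants and compare cells of similar brightness.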